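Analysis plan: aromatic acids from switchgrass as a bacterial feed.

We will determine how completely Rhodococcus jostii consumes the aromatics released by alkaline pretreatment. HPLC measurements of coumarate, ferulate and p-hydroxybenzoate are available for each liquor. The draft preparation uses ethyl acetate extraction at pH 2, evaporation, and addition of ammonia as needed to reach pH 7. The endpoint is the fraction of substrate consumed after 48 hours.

Adding ammonia "as needed" leaves the cation dose uncontrolled. Comparable poplar oils can require about four equivalents per target acid, making inhibition a larger effect than any additional substrate.

We will therefore extract near pH 5.5, back-extract into plain water, and concentrate before neutralizing. Each feed will be judged by moles of ammonium per mole of target aromatic acids, with values well above one prompting repurification or dilution. Because these conditions are unproven for grasses, we will first assay coumarate and ferulate in both phases at each transfer and establish this bacterium's own ammonium limit.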